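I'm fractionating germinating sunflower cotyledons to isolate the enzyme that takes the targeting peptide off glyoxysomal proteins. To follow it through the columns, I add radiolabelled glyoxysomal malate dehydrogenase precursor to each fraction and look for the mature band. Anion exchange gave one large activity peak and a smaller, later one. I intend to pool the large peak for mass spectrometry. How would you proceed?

Reassay both peaks and their neighbouring fractions before pooling anything. Unrelated enzymes, including a cysteine endopeptidase, can cut your substrate at the correct junction, so the large peak could be the wrong protease.

Mix 10 µL of each fraction with 10 µL of labelled thiolase precursor, and separately with glyoxysomal citrate synthase precursor. Try 30°C with 2 mM calcium plus calmodulin, sampling at three hours and overnight. Pursue only fractions that give clean mature products from both, absent in buffer controls. These conditions remain unvalidated, so include plant-derived DEG15 dimer if obtainable.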